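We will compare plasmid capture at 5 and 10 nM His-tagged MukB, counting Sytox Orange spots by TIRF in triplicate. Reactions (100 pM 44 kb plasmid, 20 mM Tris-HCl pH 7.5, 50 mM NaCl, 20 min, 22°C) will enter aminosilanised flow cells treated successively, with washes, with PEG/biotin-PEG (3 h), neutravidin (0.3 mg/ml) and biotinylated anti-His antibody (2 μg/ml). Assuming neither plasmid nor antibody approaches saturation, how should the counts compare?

I start with what makes a spot: a plasmid has to carry at least one MukB whose tag finds an antibody. MukB is in 50- to 100-fold molar excess over plasmid, and with neither plasmid nor antibody near saturation, doubling it should roughly double the chance of capture.

Could DNA stick to the surface without MukB? Exposed aminosilane is positively charged, and a 44 kb plasmid offers many contacts at 50 mM NaCl. To pull a twofold ratio down to 1.5, though, that background would have to equal the specific signal at 5 nM. Three hours of PEG treatment should cover the amines well, neutravidin is close to neutral, and an anti-His antibody has little reason to bind DNA. I therefore expect only a small background, which a channel without MukB will measure.

I also wonder about cooperativity, since MukB can cluster on DNA. If stable capture required two dimers to assemble together, the ratio could approach four. But one bound, tagged dimer should be enough to tether a plasmid, and nothing here suggests that clusters dominate at such low occupancy.

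So I expect about twice as many spots at 10 nM as at 5 nM, after subtracting the count without MukB and keeping the surface incubation, washing and imaged area the same. I would read that ratio as relative plasmid capture by MukB.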